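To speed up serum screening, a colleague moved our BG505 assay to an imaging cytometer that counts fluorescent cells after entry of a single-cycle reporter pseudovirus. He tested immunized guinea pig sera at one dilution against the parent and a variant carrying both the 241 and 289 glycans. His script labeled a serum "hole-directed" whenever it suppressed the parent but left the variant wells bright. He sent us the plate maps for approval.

Hold those labels and retest with the knock-ins separated. The double variant contains P291S, which also blocks C3/V4 antibodies, so it presumably confuses the two specificities on any instrument. How often this happens is unknown.

Run full dilution series on the parent, S241N, P291S and T465N, plus individual mutants at glycans 339, 363 and 392 and residues 357–360 and 396. Include reference hole and broadly neutralizing antibodies. Derive ID50s from the cell counts, and have the script mark 100 × mutant ID50 / parent ID50 below 50%.

The script should then consider all marks together. A drop on S241N that spares the C3/V4 mutants favors the hole, pending a footprint excluding fusion-peptide antibodies. Drops at 357–360 or 396 earn only "C3-region." Refine that to guinea pig-type C3/V4 when glycans 339/392 matter and S241N does not. Refine it tentatively to C3/465 when T465N is the only knock-in that matters, as that distinction is unvalidated. Score mixed patterns separately, and leave isolated P291S drops unassigned.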